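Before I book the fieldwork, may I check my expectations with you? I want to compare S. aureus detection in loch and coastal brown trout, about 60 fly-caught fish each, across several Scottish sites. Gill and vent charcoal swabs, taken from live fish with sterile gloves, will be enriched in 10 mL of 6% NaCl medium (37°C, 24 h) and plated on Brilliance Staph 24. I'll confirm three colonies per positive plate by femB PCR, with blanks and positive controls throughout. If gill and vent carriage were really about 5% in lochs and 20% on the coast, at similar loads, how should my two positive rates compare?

A bacterium in gill or vent mucus must first transfer to the swab. Much of the mucus stays on the fish, and organisms deep in tissue are not collected at all. However, the quantity of interest is gill and vent carriage, and enrichment can turn a few viable cells into a positive. Lightly colonised fish may be missed, but with similar loads and the same technique, the missed fraction should be similar in both habitats. At an illustrative 70% sensitivity, the rates become 3.5% and 14%, preserving the ratio. Erasing the difference would require coastal detection to be four times worse.

The collected cells then travel in charcoal medium, where hardy S. aureus survives well, and enter the broth, where even cells retained on the swab can multiply. Here the habitats could differ, because coastal fish may bring more salt-tolerant competitors, such as marine vibrios. Yet 6% salt at 37°C suits S. aureus, and the selective agar suppresses most of that background. Competition might lose an occasional weak positive, but is unlikely to lose three quarters of them.

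On the plate, other staphylococci could resemble the target, but femB PCR should exclude them, and testing three colonies makes it unlikely that a true positive is discarded. Each fish finally counts once, so differences in growth during enrichment do not inflate the rate.

The coastal positive rate should therefore be about four times the loch rate, with roughly 12 of 60 coastal fish and 3 of 60 loch fish positive, or somewhat fewer in both if detection is imperfect. With counts this small, roughly 0–6 loch positives and 6–18 coastal positives would be unsurprising. The coast should nearly always come out higher, although the observed ratio will be imprecise and the difference may not reach statistical significance.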